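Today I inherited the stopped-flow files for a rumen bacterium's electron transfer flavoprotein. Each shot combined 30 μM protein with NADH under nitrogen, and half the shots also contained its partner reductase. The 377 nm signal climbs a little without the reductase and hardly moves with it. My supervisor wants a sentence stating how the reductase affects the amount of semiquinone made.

Normally I would fit free-protein spectra, but bound semiquinone can absorb less, disguising an increased yield. That is known from just one pair, so I'll check ours. I'll make the radical anaerobically with dithionite, add only reductase, and see whether the mixture falls below the summed individual spectra after allowing for dilution. Electron paramagnetic resonance (EPR) must confirm that the radical persists. My sentence will rest on EPR of matched endpoints frozen with and without reductase, using nonsaturating power, a resting-protein blank, and double integrals calibrated against identically measured spin standards.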